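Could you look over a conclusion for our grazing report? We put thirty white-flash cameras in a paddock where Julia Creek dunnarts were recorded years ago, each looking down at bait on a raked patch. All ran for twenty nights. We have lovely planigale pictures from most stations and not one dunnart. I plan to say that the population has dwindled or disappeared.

Please call the result inconclusive. Your planigales show that the cameras worked, but this arrangement can largely miss Julia Creek dunnarts living around it.

What matters is p, the number of independent dunnart detections per working night where the species is present. As rough guides, allow 0.0005 for your cameras and ten times that for box traps. Put your 600 camera-nights into P = 1 − (1 − p)^n and you get about a quarter. You would therefore miss a resident population roughly three times in four, which is no basis for claiming a decline. Print that probability in the report.

Go back in the cool, dry season with 100 Elliott traps, 50 m apart, baited with peanut butter and bacon for seven nights. Repeat across sites and sessions, and reconsider cameras if rats are filling the traps.

These rates have limited support, and not every lab finds the same pattern. Check them by alternating both methods on a currently occupied grid, with camera bait removed while the traps are open.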